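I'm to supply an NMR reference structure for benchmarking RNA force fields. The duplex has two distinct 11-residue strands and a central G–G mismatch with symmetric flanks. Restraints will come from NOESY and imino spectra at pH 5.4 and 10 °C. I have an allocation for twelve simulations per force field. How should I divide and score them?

Scoring against one structure assumes that the sample has one, yet these identical bases can exchange roles. Such exchange can broaden peaks, making distances calculated from them too long. Here a lost syn H1′–H8 NOE could produce an anti–anti reference, and I'd penalise force fields for getting the pair right.

I'll start from a Hoogsteen pair alternating between syn–anti and anti–syn. Weak NOEs and two upfield iminos would agree with that, one imino being bonded and the other exposed. Before spending computer time, I'll trap one orientation with a single N1-methylguanosine and measure C8 shifts. The trapped base should lie about 4 ppm downfield of anti values, with the syn imino lost and the others nearly unmoved.

If so, I'll build two references and start six runs from each orientation, excluding broadened NOEs from the score and requiring no hydrogen bond from the syn imino.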